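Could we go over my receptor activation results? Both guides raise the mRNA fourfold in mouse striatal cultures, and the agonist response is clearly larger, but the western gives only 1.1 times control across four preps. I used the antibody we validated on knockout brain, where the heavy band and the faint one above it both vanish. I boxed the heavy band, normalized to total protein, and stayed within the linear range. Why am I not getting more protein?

You may well have more protein, in the band you didn't box. Vanishing in the knockout shows that a band depends on the gene, but not that it grows with extra transcription. With mouse CB1 and the Immunogenes antibody, activation can raise the faint 45 kDa band while the dominant 33 kDa band stays flat. This varies between labs and may not hold for your receptor, so check both bands.

1. Requantify your existing images, comparing each band separately with its own control, and report both. Summing can hide a rise: tripling a band that makes up 20% of the signal raises the total only 1.4-fold. Check that the faint band is linear and well above background, using a longer exposure if needed. If it rises, confirm in fresh preps, ideally with a second antibody.
2. Test the bands with Endo H and PNGase F. An immature form shifts with both enzymes, whereas a mature form typically resists Endo H but shifts with PNGase F. They could also be splice variants, so label them by apparent mass for now.
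3. Measure surface receptor by labeling live cultures with 0.5 to 1 mg/mL sulfo-NHS-SS-biotin for 30 minutes on ice, then pulling down and blotting. Include tubulin as an intracellular control. This also catches redistribution without a change in total protein.

If both bands and the surface pool are flat, translation or turnover may be limiting, so try a later harvest and compare full agonist dose-response curves for altered coupling. If this is a GPCR or another multipass receptor, denature at 37°C for 30 minutes, since boiling can aggregate it and hide an increase.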